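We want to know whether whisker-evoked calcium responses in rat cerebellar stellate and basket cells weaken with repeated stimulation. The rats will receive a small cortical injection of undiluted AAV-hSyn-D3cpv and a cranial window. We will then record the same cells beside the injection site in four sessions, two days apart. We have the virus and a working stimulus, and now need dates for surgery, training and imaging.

Each recording requires a cell that is both bright and healthy. Indicator accumulates quickly near an injection, so brightness comes early, and damage can follow. In mice, these interneurons are visible by days 3–4 but may last only until about day 6, or day 12 with mannitol pretreatment. Waiting the customary three weeks can miss the entire interval.

Count injection as day 0. Let R be the first day the animal is recovered and its cells bright, and D the last safe day. Since n sessions spaced s days apart span (n − 1) × s days, the start must satisfy:

R ≤ start ≤ D − (n − 1) × s.

Your series spans six days, so if R is 4, D must be at least 10. Otherwise, compress the series. Either way, train before injecting.

The mouse timings rest on little evidence and may not transfer, so measure D in pilot rats. Take stacks of the same cells every two to three days from day 3. Set D two to three days before the first beaded axons, swollen somata or missing cells. Repeat these stacks during and after the experiment, since degeneration could mimic weakening responses.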